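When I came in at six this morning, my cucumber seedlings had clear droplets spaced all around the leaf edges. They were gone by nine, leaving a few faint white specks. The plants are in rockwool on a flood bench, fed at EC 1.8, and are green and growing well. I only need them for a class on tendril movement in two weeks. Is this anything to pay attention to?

No, that's guttation, and it's normal in healthy cucumbers. Overnight, when the rockwool is wet and the air humid, the roots keep taking up water while the leaves lose very little. The resulting pressure pushes sap out through pores at the vein endings, which explains the neat spacing. The white specks are just minerals left as the drops dry. EC 1.8 is fine, so keep feeding as you are.

For the class, the main job is having fresh tendrils ready:

- Keep the plants bright and warm, around 24 to 26 °C by day. Tendrils usually appear from about the third to fifth true leaf, so very young seedlings will need the full fortnight.
- Space the plants and tie the stems loosely to canes, keeping the tendrils from catching anything beforehand.
- On the day, choose long, nearly straight tendrils with a slightly hooked tip. Stroke the inside of the hook with a wooden skewer and you should see bending within minutes.
- Give one plant a string to grab two days ahead, so that students can also see the finished coil and its reversal of direction.

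If they have to travel to the classroom, move them the day before, because jostling can set the tendrils curling early.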